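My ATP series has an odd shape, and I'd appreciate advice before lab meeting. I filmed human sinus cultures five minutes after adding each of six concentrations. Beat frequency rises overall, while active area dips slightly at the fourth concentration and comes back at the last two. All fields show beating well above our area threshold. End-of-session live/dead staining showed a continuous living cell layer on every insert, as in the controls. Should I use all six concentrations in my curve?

Use all six. A high-dose rebound is misleading when the tissue has died, because stray motion can then prop up both area and frequency. Your staining shows, independently of the videos, that these cultures survived, so your normal area check is adequate.

Average the fields per insert, normalize to each donor's vehicle, and fit frequency against log concentration with a four-parameter logistic curve. Report an EC50 if the plateaus are defined. Plot area with its replicate scatter to judge whether the dip exceeds ordinary variation, and keep those points.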